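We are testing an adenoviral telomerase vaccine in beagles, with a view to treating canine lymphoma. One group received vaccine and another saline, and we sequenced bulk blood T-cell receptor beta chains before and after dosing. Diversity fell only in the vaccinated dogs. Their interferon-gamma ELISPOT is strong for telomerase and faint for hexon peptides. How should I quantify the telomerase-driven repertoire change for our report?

Your comparison dogs received saline, so they cover handling and time but never encountered the vector preparation. Empty vector can reduce diversity about as much as vaccine. A faint hexon ELISPOT does not exclude this, since it misses other particle proteins, producer-cell residues and cells making other cytokines. Drops can be around tenfold, though that rests on sparse mouse lentiviral evidence, and dogs need their own measurement.

Add dogs given empty vector with matching production, dose, route and schedule, and sequence them around every injection. Downsample all samples equally. For each dog, obtain log10(D_after/D_before), where D = exp(−Σ p ln p) and p is clonotype frequency. The vaccine group's excess change over empty vector is your estimate.

Also compare the summed frequency of clonotypes above 1% and V/J usage, allowing for variation between dogs. Either may distinguish groups whose diversity falls equally. Verify candidates by multimer sorting if suitable canine reagents exist.

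If you cannot add dogs, state that sequencing cannot separate telomerase from vector responses, and present ELISPOT separately as evidence of telomerase immunity.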